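A pellet spun from filtered culture fluid can give a heavy band of Gag, the protein that builds non-infectious virus-like particles, even when the cells make no recognisable particles. Clumped protein on scraps of membrane probably sediments too, so electron microscopy is needed to see what was made. Passing through a separation shows only that material meets its criterion, which unrelated things may also meet.

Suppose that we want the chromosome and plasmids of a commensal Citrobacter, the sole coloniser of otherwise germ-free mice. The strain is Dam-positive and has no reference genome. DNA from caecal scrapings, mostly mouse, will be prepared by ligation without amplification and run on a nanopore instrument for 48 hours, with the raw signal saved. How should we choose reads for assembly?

The tempting criterion, failure to match the mouse, defines a fraction without identifying its contents, and such fractions overstate their intended component. The unaligned pool corresponds to the pellet, and mouse repeats and poor reads to the debris. With E. coli among human cells, assembling this pool can give tangled contigs and spurious plasmids, so we should suspect the same here.

Microscopy only diagnoses a mixed pellet, whereas reads can be individually identified and sorted. Dam puts 6-methyladenine (6mA) on the bacterial DNA, mammals lack the enzyme, and calling the mark needs no bacterial reference. Basecall with a 6mA model, preserve the MM and ML tags, and set mouse-aligned reads aside as negative controls. From the remainder, begin by selecting reads with three or more confident Dam sites, at least half methylated, adjusting until almost no control reads pass. Assemble these, and compare with an assembly of the whole remainder to learn how much selection matters in this system.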